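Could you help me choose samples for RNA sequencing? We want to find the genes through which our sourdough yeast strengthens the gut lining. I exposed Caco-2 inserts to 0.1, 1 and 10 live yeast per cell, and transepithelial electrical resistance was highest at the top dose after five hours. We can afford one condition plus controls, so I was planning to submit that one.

Establish with a tracer that strengthening occurs before you sequence anything. Resistance rises nonspecifically during approximately six hours of live yeast contact, possibly through surface accumulation. Your peak might simply mark the most yeast, even with junctions failing beneath them.

Repeat the doses with 1 mg/mL apical Lucifer Yellow, measuring the lower chamber at dosing and every hour for seven hours or more. Pick a condition only if it consistently accumulates less dye than untreated inserts. If none does, you have no demonstrated strengthening for the sequencing to explain.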